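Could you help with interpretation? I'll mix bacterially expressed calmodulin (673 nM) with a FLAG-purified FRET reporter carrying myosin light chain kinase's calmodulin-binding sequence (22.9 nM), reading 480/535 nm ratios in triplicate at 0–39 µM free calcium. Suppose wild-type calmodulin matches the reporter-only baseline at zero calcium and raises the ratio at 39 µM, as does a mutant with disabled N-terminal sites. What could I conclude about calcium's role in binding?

I first ask what this kind of reporter relies on. Calmodulin must bind an exposed target sequence and change the spacing of the flanking fluorophores, reducing FRET and raising the 480/535 ratio. Bacterially expressed calmodulin suits that purpose, because it folds and binds calcium and this sequence without needing eukaryotic modifications. Its roughly thirtyfold excess also means that the reporter will hardly deplete it.

Could the isolated sequence behave differently from the whole kinase? Neighbouring regions in the kinase can alter affinity and calcium sensitivity, and activation requires more than binding. To overturn the basic reading, though, the reporter would have to create a calcium dependence that the kinase lacks. That is unlikely, since this is the kinase's own recognition sequence and the intact enzyme is well established to bind calcium-loaded calmodulin. The substitution limits quantitative extrapolation, but it should preserve this pattern.

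I also wonder whether calcium could raise the ratio without the added protein, perhaps through host calmodulin carried along during FLAG purification. That would have to account for most of the rise, which seems unlikely with a washed preparation, and reporter-only readings at 39 µM would reveal it directly. At zero calcium, a baseline ratio cannot exclude a weak contact that leaves FRET unchanged, so I would describe that as no detectable binding.

I would conclude that calcium promotes calmodulin binding to this sequence, with none detectable in its absence at these concentrations. Taking the mutant to show the same baseline and rise, functional N-terminal calcium sites are not required for binding at 39 µM, and calcium binding to the C-terminal lobe is sufficient. The N-terminal lobe may still contact the target or strengthen binding, since 673 nM calmodulin could mask a considerable loss of affinity. The intermediate calcium points will show whether sensitivity differs, while kinase activation would need its own assay.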